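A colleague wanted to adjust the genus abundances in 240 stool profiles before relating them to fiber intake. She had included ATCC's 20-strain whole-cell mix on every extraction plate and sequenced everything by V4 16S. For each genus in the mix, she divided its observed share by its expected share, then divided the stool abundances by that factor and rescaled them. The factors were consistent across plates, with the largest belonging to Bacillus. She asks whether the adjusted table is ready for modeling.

A mock's read counts arise from the cell preparation itself, followed by extraction, amplification and classification. Her factors attribute all of the error to the workflow. Yet this product can give about five times the nominal Bacillus share with methods that perform well elsewhere. That excess lowers all other shares, and consistency across plates does not show that it applies to stool.

The adjustment should be withdrawn for now. She should extract this mix and another supplier's whole-cell mock, also containing Bacillus, in duplicate with her kit and an alternative. Matching DNA standards will expose errors after extraction. Expected shares are cell fraction times 16S copy number, normalized to sum to one.

If both kits recover the new mock but badly distort ATCC's in the same direction, she should report that result, discard the factors and model the unadjusted table, acknowledging that shared bias remains possible. If only her kit fails both mocks, the extraction is suspect. Evidence across lots is thin, so another lot and Bacillus qPCR are worthwhile checks.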